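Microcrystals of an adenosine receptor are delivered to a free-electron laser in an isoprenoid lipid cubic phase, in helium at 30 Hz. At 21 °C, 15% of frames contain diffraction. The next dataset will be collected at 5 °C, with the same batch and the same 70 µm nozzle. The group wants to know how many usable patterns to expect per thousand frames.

Each pulse samples a column of lipid, so the mean number of crystals per shot, λ, scales with stream diameter. Reusing 15% assumes that the nozzle fixes this diameter. However, cooling can stiffen a phase that stays cubic, so it extrudes wider and forms lumps under the pulses instead of breaking off.

For randomly placed crystals, a shot is empty with probability exp(−λ). The warm hit fraction H therefore gives λ = −ln(1 − H) = 0.16.

Confirm that the lipid stays cubic, then film the stream with the beam on. Average dozens of diameters at each temperature to get the cold-to-warm ratio r. The cold hit fraction is 1 − exp(−rλ), and single-crystal shots occur with probability rλ exp(−rλ).

If r is 2, hits nearly double to 28%. Overlaps reduce the share that index, yet single-crystal patterns rise from about 140 to 235 per thousand frames.

This estimate is rough and the widening has little experimental support so far, so update it with a short cold run.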